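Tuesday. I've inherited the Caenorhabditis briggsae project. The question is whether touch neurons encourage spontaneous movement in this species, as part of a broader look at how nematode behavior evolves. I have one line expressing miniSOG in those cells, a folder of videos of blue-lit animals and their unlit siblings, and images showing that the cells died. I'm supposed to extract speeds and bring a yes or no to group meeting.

What would a match mean? Every animal in these videos carries the construct. In C. elegans, touch-neuron miniSOG can impair crawling without light. If that happens here, I could mistake two defective groups for a species difference. Reports from different labs are mixed, and I can't assume anything about briggsae, so I'll measure it.

Above all, I need the transgene-free parent strain. I'll film both strains, lit and unlit, as hermaphrodites on food, shielded from disturbance, with 30 minutes to settle and 15 to record. Off food, I might miss the slowing. A mec-4 loss-of-function mutant will show whether my setup detects it.

My first calculation is unlit carriers minus unlit parents. Then I'll take lit minus unlit within each strain and subtract the parental difference from the carrier difference to isolate ablation. The confidence intervals must account for plate and day.

If unlit carriers lag, a sibling match leaves the question open. The insertion itself could be responsible, so I'd want an independent line, followed by acute ACR1 silencing with its own baseline check.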